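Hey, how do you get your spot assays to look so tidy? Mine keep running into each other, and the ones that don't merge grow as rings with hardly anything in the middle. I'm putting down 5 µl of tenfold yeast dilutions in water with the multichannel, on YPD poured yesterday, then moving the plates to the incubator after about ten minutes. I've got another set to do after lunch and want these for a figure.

Your plates are most likely too wet. Day-old YPD absorbs liquid slowly, so the drops spread into each other, and any still standing at ten minutes run when you move the plate. The rings are probably related: when a drop sits evaporating instead of soaking in, cells get carried to its edge, like a coffee stain.

For this afternoon, dry the plates with the lids off in a laminar flow hood for 30 to 45 minutes, or open and upside down in a clean 37°C incubator for about as long. Stop before the agar wrinkles, and let them return to room temperature. Test a spare with 5 µl of water, which should stay compact and disappear within about five minutes. If it lingers, dry them for another 15.

Then spot 3 µl on a level bench, with a printed grid under the plate. Pipette only to the first stop and touch the drops to the surface without digging in, since blowing out splatters them. Mix the wells just before each pickup because yeast settle quickly. Leave the plates covered and out of the airflow until every spot has lost its shine, however long that takes, and only then invert and incubate them.

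If you still get rings, look at which dilutions have them. A thicker rim on the densest spots is normal, as cells at the edge get more nutrients. Empty centres in the dilute spots point to how the cells landed, so dispense more gently and check that your water is free of detergent. If merging persists, use every other channel.

For the figure, start all strains at an OD600 of 1 and make four tenfold dilutions, which should end in single colonies. Keep the strains you're comparing on the same plate, spot a duplicate, and photograph against black after two and three days at 30°C. Next time, leave freshly poured plates on the bench for two or three days first.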